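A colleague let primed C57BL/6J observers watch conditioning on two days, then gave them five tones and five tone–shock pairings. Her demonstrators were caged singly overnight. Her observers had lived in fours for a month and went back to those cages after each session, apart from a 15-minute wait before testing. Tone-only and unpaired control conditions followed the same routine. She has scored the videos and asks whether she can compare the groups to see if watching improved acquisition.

An observer's freezing depends partly on its own recent housing. Limited evidence indicates that C57BL/6J observers kept alone from a day before observation acquire fear less strongly afterward. Here, the animals caged singly were the demonstrators. The observers had familiar company before and between sessions, and their short wait before testing is a normal part of the procedure. Her comparison can go ahead as planned.

She should divide immobile seconds by scored seconds and multiply by 100, using the full 30 seconds on tone-only trials and the 28 seconds before shock on pairings. Trials 1–6 describe fear acquired socially, while trials 7–10 answer her question about direct acquisition.

She can then compare conditions, allowing for shared cages and repeated measurements, and confirm that scores are not crowded against the ceiling. Greater freezing than in the tone-only controls would show a boost from the experience. Greater freezing than in the unpaired controls would support a contribution from the witnessed association. Nothing in her housing routine calls for a repeat.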